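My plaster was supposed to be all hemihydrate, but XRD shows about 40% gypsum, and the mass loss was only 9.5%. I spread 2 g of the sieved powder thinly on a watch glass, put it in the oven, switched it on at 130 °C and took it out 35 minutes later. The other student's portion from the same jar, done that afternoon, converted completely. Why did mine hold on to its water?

Most likely your sample had too little time at temperature. You switched the oven on after loading it, so warming up could have taken much of the 35 minutes. The other student probably had a hot oven, which is worth asking them.

Your measurements agree with each other. Complete conversion of pure gypsum loses 15.7%, so 9.5% corresponds to about 60% conversion, leaving the 40% gypsum you found.

For the next attempt:

1. Preheat to 130 °C and let the oven settle for 20 minutes, with a thermocouple or thermometer beside the sample position.
2. Spread the powder thinly as before, and time 45 to 60 minutes from when the temperature recovers.
3. Cool it in a covered dish, weigh it, and repeat in 15-minute spells until 2.00 g has fallen to about 1.69 g.
4. Confirm that the gypsum peak at 11.6° 2θ (copper radiation) has gone, then store the plaster sealed.

If it still lags, use the other student's shelf, open the vent and remove anything wet, since cool spots and humidity both slow dehydration. A loss above 15.7% suggests some soluble anhydrite, which normally returns to hemihydrate in room air.

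You can also finish your existing batch this way, aiming for a further loss of about 7% of its present mass.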